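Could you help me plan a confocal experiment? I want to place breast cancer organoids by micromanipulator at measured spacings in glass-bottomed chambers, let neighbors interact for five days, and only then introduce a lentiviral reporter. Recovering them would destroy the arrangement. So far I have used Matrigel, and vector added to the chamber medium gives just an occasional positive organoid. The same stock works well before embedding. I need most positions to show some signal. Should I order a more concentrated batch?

Change the matrix before buying more vector. Set Matrigel blocks delivery, but mixing it equally with dilute alginate microgels should let roughly 80–90% of organoids become positive. You could not predict that from either Matrigel or conventional alginate, and the mechanism remains unsettled.

Prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm. Blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes. Neutralize and equilibrate through two overnight medium exchanges, then pellet again.

Combine the packed slurry 1:1 with Matrigel at 4 °C. Avoid extra alginate, which alters the mechanics. Position your organoids at one shallow depth and set the gel at 37 °C for 5–10 minutes. Add vector to the medium on day five.

The evidence covers only one organoid type and reporter, so pilot dose and exposure in your chambers with pure Matrigel, suspension-transduced and vector-free controls. After a few days, count both positive organoids and labeled cells within them, because labeling may be patchy.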